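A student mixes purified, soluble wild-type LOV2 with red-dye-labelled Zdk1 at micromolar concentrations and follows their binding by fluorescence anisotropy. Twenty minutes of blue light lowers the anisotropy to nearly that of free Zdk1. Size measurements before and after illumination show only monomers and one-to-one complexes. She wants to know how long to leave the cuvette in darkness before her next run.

**1. When does LOV2's reversion rate give a misleading waiting time?**

It misleads when binding sites become inaccessible. In cells, the mitochondrial anchor TOM20-LOV2 tends to aggregate and can recapture cargo poorly despite releasing it normally.

**2. Does that apply to this cuvette?**

No. Her proteins remain soluble and unaggregated, so reverted LOV2 is available to bind.

**3. How long should she wait?**

She can use the usual estimate, with the unreverted fraction equal to 0.5^(t/half-life). Assuming a 30-second half-life, three minutes leaves under 2%, and she can then start again.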